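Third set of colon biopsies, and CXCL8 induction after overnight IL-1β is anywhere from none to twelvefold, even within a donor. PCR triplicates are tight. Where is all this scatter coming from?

Most likely it comes from the biopsies themselves, since tight triplicates only vouch for the PCR.

- Cutting and handling induce CXCL8, so a high baseline shrinks the fold change. If untreated ΔCts scatter while stimulated ones agree, this is your cause. Rest biopsies for 2 h and change the medium before stimulating.
- Pieces differ in depth and inflammation. Take adjacent biopsies and randomize three or four to each condition, in separate wells.
- Overnight survival varies. Check nonresponders for degraded RNA, late reference Cts or low EPCAM, and shorten stimulation to 4 to 6 h.

Next time, use 10 ng/mL IL-1β and average ΔCts per condition within each donor. If scatter persists, measure secreted CXCL8 before and after stimulation in each biopsy, with vehicle wells alongside.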